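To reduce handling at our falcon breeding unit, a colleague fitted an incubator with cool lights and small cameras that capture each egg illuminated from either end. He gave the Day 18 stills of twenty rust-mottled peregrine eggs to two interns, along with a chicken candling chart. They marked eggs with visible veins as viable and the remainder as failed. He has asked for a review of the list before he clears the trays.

The rust mottling on these shells is the important detail. It can screen veins and blood rings from a fixed camera just as it can from a handheld one, so the failed list may include living embryos. No egg should be removed on that basis.

The interns should rescore the blunt-end stills, looking at where the bright air cell meets the darker contents. An abrupt, smooth transition suggests life, whether or not veins show. A diffuse transition suggests decomposition or infertility. Badly lit or unfocused stills should be retaken. In ambiguous cases, a solidly dark, clearly bounded shadow at the narrow end adds support for life.

The evidence for this cue is narrow and does not come from falcons. Our colleague should therefore use images of eggs that go on to hatch to learn whether the transition is dependable by Day 18, and test both interns blind on known living and dead examples. Meanwhile, an experienced breeder should candle every suspect egg, checking for halted growth, a shifting shadow, and fluid entering the air space on gentle tilting.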